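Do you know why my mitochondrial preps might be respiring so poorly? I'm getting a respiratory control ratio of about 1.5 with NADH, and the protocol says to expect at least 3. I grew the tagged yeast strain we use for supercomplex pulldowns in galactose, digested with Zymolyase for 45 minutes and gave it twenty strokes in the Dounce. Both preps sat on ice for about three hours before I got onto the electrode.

My best bet is membrane damage during the prep, compounded by three hours on ice. Stop Zymolyase once a sample diluted in water loses about 80% of its turbidity, use 10 gentle strokes with a loose pestle in cold 0.6 M sorbitol buffer with 0.2% fatty acid-free BSA, and measure within an hour.

Your traces should narrow it down. Fast respiration before ADP means a leaky inner membrane. A slow ADP-stimulated rate rescued by cytochrome c means outer membrane damage. If FCCP stimulates but ADP doesn't, make fresh ADP and check that the buffer contains phosphate.

Prep the untagged parent alongside, since the tag could impair respiration. If only the tagged strain stays poor, tag another subunit.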